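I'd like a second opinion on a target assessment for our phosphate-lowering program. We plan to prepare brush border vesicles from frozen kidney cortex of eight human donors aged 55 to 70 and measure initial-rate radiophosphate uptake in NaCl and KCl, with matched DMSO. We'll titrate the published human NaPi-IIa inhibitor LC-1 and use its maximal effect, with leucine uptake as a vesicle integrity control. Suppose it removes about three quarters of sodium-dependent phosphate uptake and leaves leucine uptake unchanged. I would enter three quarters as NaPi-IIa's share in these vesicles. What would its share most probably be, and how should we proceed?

The quantity wanted is NaPi-IIa's share, while the quantity recorded is the fraction of uptake sensitive to LC-1. The KCl subtraction handles sodium-independent uptake and binding, and matched DMSO handles the vehicle. Unchanged leucine uptake argues against leaky vesicles or a collapsed sodium gradient. Donor age and freezing could alter the transporter mix, but that limits extrapolation to living kidney without invalidating a statement about these vesicles.

What remains is the assumption that LC-1 at its plateau blocks all of NaPi-IIa and nothing else. Incomplete block would make three quarters an underestimate, although titration to a clear plateau below the solubility limit reduces that concern. Selectivity is harder to dismiss, because the maximal effect is read at the concentrations where related transporters are most likely to be inhibited. Being published as a human NaPi-IIa inhibitor does not establish that a compound spares human NaPi-IIc at those concentrations.

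That relative sits in the same membrane and matters in people, since its loss causes hereditary hypophosphatemic rickets with hypercalciuria, whereas mice tolerate its loss well. Agreement with the familiar rodent figure of roughly 70 percent therefore offers little reassurance. Blocking NaPi-IIc would leave leucine uptake untouched, and similar potencies at the two transporters would give one smooth curve, so no planned control would notice.

The true share is thus more likely below three quarters than above it. Around half is a plausible planning guess, but confidence is modest in the direction and low in the number. The result should be entered as 75 percent LC-1-sensitive uptake. Before assigning it to NaPi-IIa, titrate LC-1 against individually expressed human NaPi-IIa, NaPi-IIc, NaPi-IIb and PiT-2 under matching assay conditions. Then read the vesicle share at a concentration that blocks only NaPi-IIa, using another validated inhibitor if no such window exists.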